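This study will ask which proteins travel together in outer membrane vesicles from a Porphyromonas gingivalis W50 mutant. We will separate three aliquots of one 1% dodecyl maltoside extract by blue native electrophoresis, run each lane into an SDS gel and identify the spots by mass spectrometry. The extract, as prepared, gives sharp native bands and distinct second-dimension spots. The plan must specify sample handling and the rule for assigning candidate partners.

**Sample handling.** Vesicle extracts made with this detergent can smear in the native dimension, obscuring the alignment that identifies partners. Such extracts call for dilution in 0.5% dodecyl maltoside and reconcentration on a 100 kDa ultrafilter. Ours already resolves in both dimensions, so a wash would add handling with no smear to remove.

**Separation.** We will keep the aliquots cold, add 0.5 µl of 5% Coomassie G-250 per 20 µl immediately before loading, and run equal protein beside native markers. Each lane will then be excised, equilibrated in reducing SDS buffer and run in the second dimension.

**Assignment.** We will record the centre of every spot along the native axis and match it to its protein identification. Proteins whose spots share a position and shape along that axis in all three runs will be listed as candidate partners. Native masses will be reported as apparent values, since bound detergent and dye affect migration.

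**Decision.** All three aliquots will be loaded directly, without ultrafiltration.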